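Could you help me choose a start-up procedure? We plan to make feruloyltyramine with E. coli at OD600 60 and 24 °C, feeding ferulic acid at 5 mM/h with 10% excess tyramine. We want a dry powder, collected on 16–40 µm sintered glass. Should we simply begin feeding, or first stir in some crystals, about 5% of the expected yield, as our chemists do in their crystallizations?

Most people would first ask whether the feed will overwhelm the cells, but your rate suits that density.

The real choice concerns how a solid gets started when it must later be caught on a filter. Supplying surface draws material out of solution sooner, which looks like good control. But the filter responds to the particles, and if growth is divided among a great many of them, they can stay small enough to choke it. A well-behaved solution doesn't guarantee a permeable cake.

Your chemists' crystals would supply that surface, and should hold dissolved product below about 0.4 mM. In this particular culture, though, seeded broth tends to clog the glass, while unseeded broth drains well. Finer particles may be the reason, but they haven't been measured, and the comparison rests on little evidence. You would risk a difficult harvest for a modest benefit: respiration recovers more readily, but it still drops, and the final titer is no higher.

Simply begin feeding, with neither pure crystals nor crude precipitate. Expect dissolved product to reach 1.4–2 mM, then settle near 0.2 mM once it nucleates. Off-gas CO2 should show the carbon transfer rate falling by 50–60% and recovering unaided within about five hours. Slow the feed if an early drop persists and substrate accumulates. At the end, vacuum-filter the broth fresh, since more than two days at 4 °C also spoils filtration.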